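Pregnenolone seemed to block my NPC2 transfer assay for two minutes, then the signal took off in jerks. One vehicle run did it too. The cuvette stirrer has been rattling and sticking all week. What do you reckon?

My money is on the stirrer. A lag followed by jerky rises is what you get when the last addition sits unmixed and then gets swept into the beam as the bar catches. Since a vehicle run did it too, I wouldn't count those two minutes as inhibition.

To check, add a little fluorescent dye or labelled liposomes to buffer at your usual volume and stirring speed. The signal should settle within a few seconds. If it stalls or climbs in steps, try a new flea, make sure the cuvette is seated over the magnet, and lower the speed until the bar spins smoothly. If a new bar also sticks, the drive probably needs servicing. If mixing looks fine, look for bubbles or floating particles, and use filtered, degassed buffer at assay temperature.

Meanwhile, you can take the bar out and mix by pipetting a large volume gently three or four times, keeping the delay before recording constant. Run three vehicle and three pregnenolone samples alternately with matched solvent, plus pregnenolone without NPC2. Real inhibition should give reproducibly slower, smooth curves, while spikes confined to pregnenolone samples would suggest precipitation and call for a lower dose. I'd also repeat any important runs from this week, since poor mixing can distort rates without obvious jerks.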